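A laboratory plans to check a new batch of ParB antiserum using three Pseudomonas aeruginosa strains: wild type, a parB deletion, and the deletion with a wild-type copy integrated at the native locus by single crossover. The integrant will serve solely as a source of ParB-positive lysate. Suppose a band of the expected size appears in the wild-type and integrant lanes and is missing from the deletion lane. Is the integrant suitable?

It is suitable, and the blot is the right test. Caution about integrants applies when a normal band is taken to mean that the cells have recovered. In a P. aeruginosa parB null, an integrated copy can give normal-looking Par levels while motility and segregation remain faulty, although this rests on one unquantified observation. Claims of rescue therefore need phenotype measurements, followed by restoration of the locus if rescue is incomplete.

Here the strain only supplies lysate. The question is whether ParB is present, and nothing depends on how well the cells swam or partitioned their chromosomes before lysis. A second crossover would add nothing to that answer.

Proceed as for any antibody check. Harvest the cultures at the same growth phase, load equal amounts of total protein, and stain the membrane to confirm that the deletion lane was loaded and transferred properly. If it was, accept the band as ParB and freeze aliquots of the integrant lysate as the positive control.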